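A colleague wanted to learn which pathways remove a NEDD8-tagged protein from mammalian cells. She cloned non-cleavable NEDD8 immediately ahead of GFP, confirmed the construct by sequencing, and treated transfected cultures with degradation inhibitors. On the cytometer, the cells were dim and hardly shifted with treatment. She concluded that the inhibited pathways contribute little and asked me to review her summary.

NEDD8 joined directly to GFP's N-terminus leaves the fusion nearly dark in mammalian cells, so protein can accumulate while fluorescence barely moves. Her conclusion is therefore premature. She should insert an eight-residue spacer, which can restore fluorescence while preserving rapid degradation. Because evidence for this repair is narrow, she should check it in her own cells. After forcing accumulation with a ubiquitin E1 inhibitor, she should divide the fluorescence gain by the blot signal gain and compare with a known fluorescent, destabilized GFP. A severalfold deficit calls for another spacer or a blot readout.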